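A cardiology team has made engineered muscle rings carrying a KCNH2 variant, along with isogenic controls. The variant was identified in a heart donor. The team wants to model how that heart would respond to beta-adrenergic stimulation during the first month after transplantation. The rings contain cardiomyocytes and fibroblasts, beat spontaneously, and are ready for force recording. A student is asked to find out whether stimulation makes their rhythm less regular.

**Question 1. What would most people try first, and when would it mislead?**

Most would add isoprenaline to the bath and measure beat variability. This can mislead when the heart being modeled is supplied by sympathetic neurons that also carry the KCNH2 variant. Such neurons can be hyperactive and provoke irregularity despite propranolol, while isoprenaline makes the same tissue look steadier. That situation calls for fusing variant-carrying sympathetic organoids to the muscle, giving 30 µM nicotine under 100 nM atropine, and examining the first 30 seconds.

**Question 2. Does that concern apply to this heart?**

It does not. Transplantation cuts the heart's sympathetic supply, and any reinnervation takes many months or longer. The donor's sympathetic ganglia do not come with the graft. During the first month, beta-adrenergic stimulation reaches the muscle through the blood, as circulating hormones or infused drugs. A bath agonist represents that exposure well, whereas mutant sympathetic neurons would add an input that this heart lacks.

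**Question 3. How should the student proceed?**

The ordinary experiment is the right one. Equilibrate variant and control rings at 37 °C, titrate calcium to half-maximal contraction, and record a stable baseline. Add 1 µM isoprenaline while recording, and give parallel rings vehicle to reveal drift. Confirm that control rings speed up, which shows that the drug is active.

Calculate the mean and standard deviation of interbeat intervals in equal windows before dosing and after the rate settles. Compare the changes between genotypes, using rings from several differentiations. Read the whole trace for extra beats, so that smooth acceleration is not counted as arrhythmia, and use voltage recordings if afterdepolarizations are suspected.

Report the outcome as the muscle's direct beta-adrenergic response. A steady rhythm would be a valid negative under these conditions, although engineered rings alone cannot establish a patient's safety.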